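When you time S-phase entry with a geminin degron reporter, the start of its rise marks APC/C-Cdh1 inactivation. In cycling cells, this roughly coincides with the start of DNA synthesis, so the two are usually treated as one event. In MCF10A cells in their first cycle after mitogen starvation, however, median EdU incorporation becomes detectable only about an hour after reporter onset. Scoring onset as S-phase entry therefore counts cells as replicating before they show detectable synthesis. This matters most when you select early S-phase cells or compare released cells with cycling ones.

The cause of the lag is not established. Replication may truly start late, or it may start on time but at first be too slow, or in too few cells, to lift the median. An EdU-negative cell just past onset is therefore not proven to be in G1.

Whenever you time cells leaving quiescence, check the reporter against EdU:

1. Film released and cycling cells in parallel, calling reporter onset the same way in both.
2. End the movie with an EdU pulse while cells are entering S phase. A pulse of 10 μM for 15 minutes works. Fix, stain and match each cell to its trace.
3. Bin cells by time since onset, and plot median EdU for each condition. More than 50 cells per bin is a workable number.
4. Compare when each curve rises clearly above background, using the same criterion for both, and see whether replicates agree.

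The hour is a rough population figure that rests on limited evidence, and it applies to a Geminin(1-110)-mCherry reporter after 48 hours of starvation. Don't count on it for an individual cell or a different way of calling onset, and don't apply it to cycling cells. Whether the lag occurs in other lines, in later cycles or after contact inhibition is not established, so run the check in those cases too.

If EdU rises at onset in both conditions, no correction is needed. If it lags, or you cannot check, report onset as APC/C-Cdh1 inactivation. If you also need a time for synthesis, the first thing to try is adding your own measured lag for that condition to the onset times. Describe the result as a population estimate of when synthesis becomes detectable.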